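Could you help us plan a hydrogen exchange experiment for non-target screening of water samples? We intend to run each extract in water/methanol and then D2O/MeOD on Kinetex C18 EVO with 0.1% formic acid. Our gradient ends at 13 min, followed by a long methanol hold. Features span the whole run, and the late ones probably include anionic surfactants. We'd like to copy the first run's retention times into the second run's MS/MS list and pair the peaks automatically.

Copy the times for peaks within the gradient, using 0.4 min windows and checking failures manually. The hold needs its own plan, because long-tailed anionic surfactants can leave it up to roughly 10 min early in D2O/MeOD and gather as sharp peaks near the gradient's end. Copied windows would miss them.

1. Before scheduling, measure dodecylbenzenesulfonate and a late neutral compound in both solvent systems. Use unscheduled full scan, keep the long hold, and extract their predicted masses from start to finish. Do this for every new lot of MeOD.

2. If the surfactant moves up, try opening acquisition and pairing for all late features from 11 min to beyond their original times. This window hasn't been validated, so tune it to your standards. Keep the original times covered, since some compounds early in the hold stay put.

3. Search the samples by mass, beginning at 13–16 min, and follow each homologous series. Acids with one exchangeable hydrogen retain their normal negative-mode m/z.

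Complete that earlier search before reporting any late surfactant as absent.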